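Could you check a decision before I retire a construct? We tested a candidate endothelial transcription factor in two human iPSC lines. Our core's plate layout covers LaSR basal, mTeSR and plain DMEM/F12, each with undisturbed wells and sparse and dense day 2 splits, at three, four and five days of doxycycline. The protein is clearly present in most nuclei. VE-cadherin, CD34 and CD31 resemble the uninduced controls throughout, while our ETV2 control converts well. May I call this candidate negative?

Yes, you can reasonably set it aside.

A low score is doubtful when it comes from cells seeded once and induced in a single medium. SOX17 can appear almost inactive until the cells are replated sparsely, and ETV2 can look mediocre in LaSR basal despite working very well in plain DMEM/F12. Your core's layout already crosses medium with passaging, and covers density and duration too. The candidate stayed at background throughout, so that concern does not apply.

Finish the analysis in the ordinary way. Gate each marker against its matched uninduced control, then tabulate positive fractions and viable counts by line and condition. Include the nuclear staining to show that the protein was made, and the ETV2 wells to show that the cells could convert and the assay could detect it.

Record that the factor alone did not induce endothelial markers under the conditions tested. That wording leaves open any role it may have alongside other factors. Then archive the plasmid and move on to your next candidate.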